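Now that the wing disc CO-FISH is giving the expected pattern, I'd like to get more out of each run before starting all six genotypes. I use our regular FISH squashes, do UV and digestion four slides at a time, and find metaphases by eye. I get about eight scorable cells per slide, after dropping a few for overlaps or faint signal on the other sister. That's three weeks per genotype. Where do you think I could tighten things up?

I'd aim first for more metaphases per slide, since that saves both processing and searching.

1. If you don't already arrest, try 30 to 60 minutes in colchicine or colcemid in medium. Keep total BrdU time unchanged to avoid labeling a second S phase.
2. Pool four to six discs under a small coverslip, then screen under phase and process only rich slides, recording coordinates.
3. Expand UV and digestion to 8 to 12 slides, checking that the dose is even. Underexposure can leave signal on the other sister.
4. Check your fixative. The usual 45% acetic acid can break DNA, which may also put signal on the other sister. If discs without BrdU give signal, try 13% acetic acid/4% formaldehyde for 4 to 5 minutes. That's a testis recipe, so confirm the signal disappears and discs still spread well.
5. If you have a motorized stage, scan DAPI at 20x and revisit metaphases at high power.

Pilot this on your control with unchanged scoring criteria, then run all six genotypes together in each batch so that batch effects don't mimic genotype differences.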